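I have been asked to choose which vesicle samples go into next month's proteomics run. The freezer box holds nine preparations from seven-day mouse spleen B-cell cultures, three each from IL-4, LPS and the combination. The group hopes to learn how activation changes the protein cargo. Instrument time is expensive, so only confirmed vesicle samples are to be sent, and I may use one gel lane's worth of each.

Ordinarily I would screen with CD81 or CD63 and drop the negatives, but here that could remove the IL-4 baseline that the whole comparison needs. Those vesicles show neither marker reliably. CD81 gets strong once LPS is present, and CD63 with the combination, so I would be selecting on the very activation we want to examine. CD9 is detectable throughout, which makes it my marker for all nine.

The supporting evidence is slim, so I will try the antibody on pilot material from each condition. Then each sample gets a non-reducing lane of about 10 µg, checked by Ponceau. I also need lysate, plus processed cell-free medium to account for serum CD9. Splitting the membrane around 50 kDa lets me read CD9 (22–27 kDa) and calnexin (about 90 kDa) together.

I will send those with CD9 clearly over background and no calnexin, provided the lysate has it. Any CD9 blank waits until I have checked a known positive. Passing will not guarantee good spectra.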